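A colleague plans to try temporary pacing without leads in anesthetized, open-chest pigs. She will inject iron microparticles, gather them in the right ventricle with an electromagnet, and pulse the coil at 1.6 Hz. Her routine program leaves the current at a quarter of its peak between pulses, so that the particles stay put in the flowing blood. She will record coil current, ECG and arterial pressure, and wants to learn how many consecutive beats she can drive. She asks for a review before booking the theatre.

The part to change is the current left on between pulses. In rats paced at 5 Hz, a holding current of that proportion removes about nine-tenths or more of the captured beats, and so does shortening the gaps to 40 ms. Enough particles remain, because brief pulses from zero then pace without another injection. Whether a pig's larger, slower heart pays the same penalty is unknown, so she should build in a check.

She can still gather the particles under steady current. The current needed depends on her coil and its distance from the heart.

For pacing, she should use square pulses of about 60 ms, which work in open-chest pigs at 1.6 Hz, with the coil off for the rest of each cycle. She should confirm that the measured current reaches zero, and use a low-coercivity core so that the field goes with it. Rise and fall times of about 20 ms are adequate. Because the pulses distort the ECG, she should count synchronized beats on arterial pressure.

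Some particles will wash away. About two minutes of pacing is possible in this preparation, though the evidence is thin, and an uncooled coil can overheat in that time.

To test her original program, she should run it first, count captured beats, and then change to the brief pulses without reinjecting. If capture improves, she should drop the holding current. If neither program paces, she should check particle load, magnet position and field. Any other outcome settles nothing, because capture fades with time and the second program starts at a disadvantage. She would then need to compare the two in separate, freshly loaded pigs.

My recommendation is to proceed with 60 ms pulses and no current between them, unless that comparison supports her original program.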